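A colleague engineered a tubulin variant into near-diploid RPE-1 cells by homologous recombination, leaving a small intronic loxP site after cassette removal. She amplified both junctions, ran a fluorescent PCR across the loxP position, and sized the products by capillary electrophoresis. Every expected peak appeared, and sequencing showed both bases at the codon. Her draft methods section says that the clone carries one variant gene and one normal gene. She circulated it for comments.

The review accepts that the variant is present, but the gene count has not been measured. Capillary sizing establishes what lies between each pair of primers. If recombination duplicated a longer stretch, the targeted chromosome could carry a variant gene next to a normal one. Products from that extra normal gene would run exactly on top of those from the untargeted chromosome, and the sequence would still be mixed.

Since cells cannot be crossed, she should measure dosage. She needs a quantitative or digital PCR assay beside the codon that amplifies both versions equally, plus a reference locus with stable copy number. Provided the parental line has two copies of the gene, the clone has 2 × (clone target/reference) ÷ (parental target/reference).

A value near two supports her sentence. A value near three calls for allele-specific counting, where a retained normal copy gives two normal per variant, followed by genome sequencing. Sanger peak heights cannot settle that ratio. There is little evidence on how common these duplications are, but missing one could make her overestimate variant expression.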